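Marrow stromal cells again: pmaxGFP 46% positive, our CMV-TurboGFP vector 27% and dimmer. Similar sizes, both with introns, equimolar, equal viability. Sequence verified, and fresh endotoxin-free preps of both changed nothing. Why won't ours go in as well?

It may well be going in equally and just producing less signal. With size, dose, prep and viability matched, my first suspect is the reporter. Although they're close relatives, TurboGFP tends to read dimmer than pmaxGFP's protein, even in the same backbone. That leaves more cells hidden in the high autofluorescence of marrow stromal cells, lowering percent positive too. See whether your positives merge into the negative peak.

The reporter may not explain the whole gap, so put your TurboGFP, with its Kozak context, into the pmax backbone. Transfect all three plasmids equimolar, repeating on separate days.

- If yours matches the new construct and both trail pmaxGFP, it's the reporter and your vector is fine.
- If yours trails the new construct, compare CMV promoters and introns first, then polyadenylation signals.

Before cloning, check whether your TurboGFP is destabilized, fused or behind an IRES. Backbone-driven silencing is less likely, but would fit a gap that widens between 24 and 72 hours with identical reporters. For fading expression, try EF1α or CAG.

For a quicker check, cotransfect each with the same small amount of a red reporter and read at 24 hours with single-color controls. Similar red percentages with weaker green among the red cells point to reporter or expression differences. If red also drops with yours, suspect promoter competition or a cellular response to your plasmid.

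If you only need a marker, 27% may already be enough to sort from.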